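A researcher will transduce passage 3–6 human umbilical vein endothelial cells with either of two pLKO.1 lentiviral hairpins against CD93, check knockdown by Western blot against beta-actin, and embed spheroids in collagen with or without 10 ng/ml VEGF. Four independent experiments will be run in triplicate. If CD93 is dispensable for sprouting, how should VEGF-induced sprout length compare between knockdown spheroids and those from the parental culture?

The final sprout length comes from cells that have passed through transduction, recovery, aggregation and invasion of collagen, whereas the parental cells experience only the last two steps. The question is how much sprouting capacity could be lost along the way for reasons unrelated to CD93.

At transduction, virus, any polybrene and any puromycin selection can kill or stress cells. Dead cells are washed away, but survivors may need extra divisions, bringing some closer to senescence. This would matter if a sizeable fraction stopped migrating or responding to VEGF. Passage 3–6 endothelial cells generally transduce efficiently and sprout well after recovery at ordinary viral doses, so a small penalty is more likely than a large one.

Inside the cell, each hairpin is processed into a guide that can also repress unintended transcripts, and heavy expression can provoke general stress. The Western blot would reveal neither effect. Two different hairpins are unlikely to share a strong sequence-specific artefact, although they do share the burden of the vector.

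At aggregation, poorly adherent or damaged cells can be left out, producing smaller spheroids with fewer cells available to sprout. Forming spheroids from equal numbers of viable cells largely removes this difference, and substantial exclusion would be visible before embedding. In collagen, sprouting over the usual day or so depends mainly on migration, so slightly slower proliferation should contribute little. The wells without VEGF separate basal outgrowth from the induced response.

If CD93 is dispensable, both knockdown lines should show a clear VEGF response and sprout lengths close to those of parental spheroids, perhaps slightly shorter from handling. A non-targeting pLKO.1 hairpin at a matched viral dose is worth including, because any shortfall against parental cells alone could not be assigned securely to CD93, but approximately equal sprouting remains the expected result.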